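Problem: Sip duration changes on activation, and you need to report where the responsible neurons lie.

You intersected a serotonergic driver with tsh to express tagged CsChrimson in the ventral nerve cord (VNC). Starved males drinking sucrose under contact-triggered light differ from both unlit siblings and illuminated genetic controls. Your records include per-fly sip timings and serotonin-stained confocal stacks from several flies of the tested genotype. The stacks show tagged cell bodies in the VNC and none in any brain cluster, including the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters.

Most people would calculate an effect size against the controls and assign the effect to the labeled VNC neurons. Here that is correct.

That reading fails when an intersection retains brain cells. Trh-Gal4 with the tsh flip-out can leave a few SEL and PLP neurons, and the SEL cells appear by position to be sugar-responsive. A sip phenotype then belongs to all three groups jointly. Your stacks, however, show the effector itself in the behavioral genotype, and both clusters are unlabeled. Proceed with the ordinary analysis.

Summarize sip duration and inter-sip interval separately for each fly. For roughly normal values, calculate Cohen's d as the test mean minus the control mean, divided by the pooled standard deviation. Otherwise use Cliff's delta, P(test > control) − P(test < control). Give a confidence interval for each comparison.

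Report that activating the labeled serotonergic VNC neurons changes sip duration in starved males, and show the images alongside. This locates the cells while leaving open whether they affect feeding directly or through movement.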